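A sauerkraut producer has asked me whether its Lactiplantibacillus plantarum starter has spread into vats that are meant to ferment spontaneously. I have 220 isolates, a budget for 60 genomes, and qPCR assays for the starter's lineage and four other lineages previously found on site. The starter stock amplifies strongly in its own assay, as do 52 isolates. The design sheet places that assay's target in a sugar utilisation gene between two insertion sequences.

Those insertion sequences catch my eye. A gene between them can be deleted while the rest of the genome barely changes, so the starter's descendants could test negative even though the stock amplifies. Marker loss within a clone occurs with lmo1118 in Listeria. I have no evidence of its frequency for this marker, so I will measure it while excluding only isolates that I can identify as something else.

1. I will rank the other four lineages by local frequency and inspect any existing starter-lineage genomes for the deletion.

2. For every assay, I will run known members and nonmembers at my working DNA concentration and draw the cycle threshold cutoff just above the early group of true positives. Intermediate curves earn no assignment, since trusting one could cost me a real descendant.

3. The 52 positives remain candidates if they meet that cutoff. All other isolates go through the four assays in rank order, leaving the queue only on a clear positive.

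4. Those still unnamed get a species check and reserved sequencing places. I will also include a few assigned to other lineages to verify my exclusions.

5. Remaining places go to marker positives from different vats and dates. If unexpected lineages leave too many unnamed, I will sample both groups and report unsequenced candidates as unresolved.

6. I will identify the starter by genome-wide distance to the stock, whatever the qPCR said.

Afterwards I can estimate the missed fraction of the starter's lineage as Uf/(P + Uf). P is the number of marker positives, U is the number left unassigned, and f is the proportion of sequenced unassigned isolates in that lineage. For each missed isolate, I will look for the target in the reads, because repeats can spoil assembly. Its absence points to gene loss, while its presence points to PCR failure.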